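Tests that share a weak step can agree and still be wrong. A fluorescent reporter of gene activity is often validated with an antibody against the gene's protein. If the reporter retains a fragment that the antibody recognises, both signals come from one molecule, and they coincide even in the wrong cells.

Likewise, a crystal structure and a computer prediction can both show a helical protein pair as extended when it folds back in solution. Both probably settle on the same wrong packing, and a mass measurement fits either shape. In each case, the confirmation could hardly have disagreed.

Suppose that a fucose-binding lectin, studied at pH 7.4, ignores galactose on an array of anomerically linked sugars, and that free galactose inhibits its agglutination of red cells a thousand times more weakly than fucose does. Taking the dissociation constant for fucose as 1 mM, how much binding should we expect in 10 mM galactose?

The tempting answer is about 1% occupancy, but here too one fault could produce both results. Just as mass is indifferent to shape, agglutination is indifferent to sites that hold no red cell. The array, like the antibody, appears to supply independent support, yet its linker excludes galactose from any pocket that buries the anomeric hydroxyl.

A separate pocket of that kind escapes both assays, so binding could be anywhere from negligible to as tight as that of fucose, giving about 90% occupancy. Before calling galactose a non-binder, measure it in solution by isothermal titration calorimetry. Make twenty 2 µL injections of 20–50 mM sugar into about 50 µM lectin in matched buffer, subtract sugar-into-buffer heats, and run fucose alongside.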